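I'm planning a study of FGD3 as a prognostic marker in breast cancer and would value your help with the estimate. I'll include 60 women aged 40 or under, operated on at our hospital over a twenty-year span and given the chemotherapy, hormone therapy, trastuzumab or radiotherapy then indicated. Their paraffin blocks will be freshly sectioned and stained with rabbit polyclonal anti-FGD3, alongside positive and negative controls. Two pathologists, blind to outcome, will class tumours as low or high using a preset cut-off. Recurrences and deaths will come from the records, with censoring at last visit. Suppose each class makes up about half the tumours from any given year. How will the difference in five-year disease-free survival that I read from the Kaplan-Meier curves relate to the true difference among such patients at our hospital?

Over twenty years, better treatment could plausibly raise five-year disease-free survival by roughly 10 to 20 percentage points. To create a false FGD3 effect, though, era must also be associated with staining class. Even a 70:30 imbalance between early and late patients would produce only about 4 to 8 points, and your classes are evenly split within each year. Both therefore share the same mix of treatment eras. That steady split also argues against antigen loss in older blocks pushing many tumours into the low class.

Follow-up will run out before five years for your newest patients, perhaps a quarter of the cohort. Kaplan-Meier handles this, although the later part of each curve will lean slightly on earlier patients. Since that happens in both classes, it should shift the difference by only a point or two. Substantial bias would require dropout linked to impending recurrence, differently by class, and nothing here suggests that.

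The scarce quantity is events. With 30 women per class and survival of roughly 70%, you would have about nine events in each. The standard error of the difference is then around 12 points, or slightly more with censoring, which dwarfs those biases.

Your Kaplan-Meier difference should be an approximately unbiased but imprecise estimate of the true difference among such patients at your hospital, with a 95% interval of roughly 25 points either way. A true 20-point gap could easily appear as 8 or 32. It describes prognosis under the treatments given across that period, without establishing that FGD3 adds information beyond stage or subtype.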